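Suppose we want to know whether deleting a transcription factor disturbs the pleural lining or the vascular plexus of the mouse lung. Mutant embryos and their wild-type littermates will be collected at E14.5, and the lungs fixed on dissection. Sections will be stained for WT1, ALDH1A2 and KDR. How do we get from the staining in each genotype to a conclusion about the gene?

Compare mutants directly with their littermates, using all three markers in the ordinary way. This follows from how the signal arises.

A staining pattern depends on which cells are present, which proteins they express, and how the section is processed. If processing is identical and the marker labels its expected structure in controls, a reproducible difference between genotypes reflects a change in the cells or their expression.

The second condition breaks down when E12.5 lungs spend about a week in air-liquid interface culture. There, WT1, ALDH1A2 and KDR fail to match their in vivo patterns even in controls, as judged by appearance alone, and markers need validating against uncultured tissue before mutants are scored.

These lungs go straight from the E14.5 embryo into fixative, and all three markers work normally in such tissue. The littermates therefore provide the reference we need, with WT1 and ALDH1A2 outlining the pleura and KDR labeling endothelium.

Stain several embryos per genotype together and score comparable sections blind. Treat a consistent difference from normally stained littermates as a mutant phenotype.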